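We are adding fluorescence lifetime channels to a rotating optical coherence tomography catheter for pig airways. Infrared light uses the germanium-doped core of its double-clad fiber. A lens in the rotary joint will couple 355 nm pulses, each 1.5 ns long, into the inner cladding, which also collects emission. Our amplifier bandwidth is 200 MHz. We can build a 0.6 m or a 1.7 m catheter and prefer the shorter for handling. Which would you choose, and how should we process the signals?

Build the 1.7 m version. Your fiber will fluoresce in the airway's emission bands, but shortening it removes little of that light, because most originates just beyond the coupling lens. Extra length delays the tissue signal by Δt = 2nL/c, with n the group index, L the length and c the speed of light. You get about 17 ns for the fiber's burst to fade, compared with only 6 ns in the short catheter.

Align the joint to put as little ultraviolet into the core as possible. Choose nonfluorescent adhesive and sheath materials, since light from the tip arrives together with the tissue's.

Record saline, then tissue. Place a gate from the minimum between the two pulses to five to seven lifetimes into the second pulse's decay. After baseline subtraction, take the gated centroid and subtract the instrument delay, calibrated per channel with a known dye. Leaving the burst in would understate the lifetime.

The length guidance comes from a single setup. Make sure your saline trace stays flat in the gate throughout a rotation, and that the burst never saturates the detector.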